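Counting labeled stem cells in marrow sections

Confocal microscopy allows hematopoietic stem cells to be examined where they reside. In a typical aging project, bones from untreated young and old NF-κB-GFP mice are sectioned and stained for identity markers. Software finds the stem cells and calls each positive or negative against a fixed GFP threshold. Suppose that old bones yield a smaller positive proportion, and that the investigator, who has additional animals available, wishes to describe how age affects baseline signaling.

Image classification imposes the same two filters as a cytometer gate. The intensity threshold can exclude low, persistent activity, and the identity markers exclude cells that have differentiated following activation. For sparse positives, an illustrative relation is:

Positive proportion ≈ detectable activation rate / (GFP loss rate + excess rate at which activated cells lose stem identity).

Faster departure can therefore leave fewer green stem cells in a section even as signaling increases. Imaging more fields will not correct this.

**Establish the direction of change.** This step governs the conclusion. From fresh marrow of matched animals, pool lineage-negative, Sca-1+, c-Kit+ (LSK) cells and determine p65 phosphorylation at Ser536. Quantify Il6 mRNA and surface IL-6R and TLR4 in stem cells. Baseline signaling should be described as reduced only when these indicators are reduced.

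**Compare compartments.** For every animal, obtain separate GFP proportions for stem cells (CD150+ CD34− LSK) and multipotent progenitors (CD34+ LSK), using dissociated marrow if the imaging panel cannot resolve them. Selective departure predicts a relative stem cell deficit in old animals alone.

**Verify responsiveness.** Incubate matched LSK portions for eight hours in plain medium or with 200 ng/ml LPS and 1 µg/ml Pam3CSK4, then image both. Weak induction suggests a silenced reporter or a compromised pathway.

**Assess fate.** Sort positive and negative stem cells from each age group and culture 500 of each in methylcellulose. Transfer 5,000 cells to new medium at twelve days. Express the loss of replating capacity as 1 − P/N, where P and N are the secondary colony counts from positive and negative founders.

Elevated endogenous indicators, retained responsiveness and a greater loss in old animals together support depletion of activated stem cells. The mechanism remains an inference from one reporter line and requires fate tracing for proof. More sensitive reporters, or cells whose identity survives activation, may show no reversal.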